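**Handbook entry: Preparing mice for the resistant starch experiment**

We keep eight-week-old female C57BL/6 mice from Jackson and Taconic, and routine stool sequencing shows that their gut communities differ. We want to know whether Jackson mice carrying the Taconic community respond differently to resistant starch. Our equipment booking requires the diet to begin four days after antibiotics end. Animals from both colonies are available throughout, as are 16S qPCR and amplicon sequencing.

Transfer the community by co-housing, which makes recipients donor-like in about a day. Gavage offers a measured dose but needs about a week, so the diet would start too soon.

1. Pilot each intended direction for four weeks. Gavage can fail one way despite antibiotics, and co-housing may not overcome that. Timings also need checking in our facility.
2. Collect baseline faeces from both colonies, because markers must come from untreated mice.
3. Deplete recipients with ampicillin (1 g/L), neomycin (1 g/L) and vancomycin (0.5 g/L) in drinking water for seven days. Give plain water for one day to reduce carryover.
4. Maintain untreated controls from both colonies and an antibiotics-only group to reveal drift and rebound.
5. Place each recipient with one untreated, age-matched Taconic female in a fresh cage with autoclaved bedding, food and water. Keep them together continuously for constant exposure. Do not gavage.
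6. Sample on days one and three, then weekly, since early resemblance may fade. Start the diet on day three.
7. Leave donors in for two weeks, as stability after shorter contact is unknown. They will eat the diet too, so handle all groups alike.
8. Sequence the samples. Total 16S copies rebound in about four days without any transfer and cannot confirm success.
9. Define markers by scoring each variant in untreated mice as log2(Taconic abundance / Jackson abundance) + log2(Taconic prevalence / Jackson prevalence). With an adjusted differential-abundance P below 0.05, scores above 4 mark donor variants and scores below −4 mark native ones. Recipients should approach donor counts of the former and retain few of the latter.
10. Compare unweighted UniFrac distances to both concurrent untreated groups to assess overall membership. A nonsignificant difference does not establish equivalence.
11. If pairing is impossible, gavage on two consecutive days and move the booking, because you must wait at least a week and verify composition.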